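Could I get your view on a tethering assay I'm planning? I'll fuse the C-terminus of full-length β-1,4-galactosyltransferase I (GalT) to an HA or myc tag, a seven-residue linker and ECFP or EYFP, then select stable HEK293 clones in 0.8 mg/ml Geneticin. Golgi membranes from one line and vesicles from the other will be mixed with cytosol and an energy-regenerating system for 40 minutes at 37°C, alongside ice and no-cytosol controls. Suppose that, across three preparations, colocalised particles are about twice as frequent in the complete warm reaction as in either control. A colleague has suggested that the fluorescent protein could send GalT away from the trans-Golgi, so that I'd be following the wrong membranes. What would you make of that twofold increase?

I'd read it as real association between vesicles and Golgi membranes that depends on cytosol and warmth, which is what tethering should look like.

Thinking through my worry about the tag, what would it have to disrupt? GalT is a type II membrane protein, and its Golgi targeting comes mainly from the N-terminal cytoplasmic tail and transmembrane region. You're keeping both intact and putting the fluorescent protein at the far end, in the lumen, where cytosolic sorting and tethering factors can't reach it. That is the standard orientation for a trans-Golgi marker. For you to be following the wrong membranes, much of the fusion would have to be stuck elsewhere, and that would be obvious as soon as you looked at the clones to pick them.

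The same labelled membranes also go into all three conditions, so the tag alone can't generate the difference. I'd drop the objection. Choose moderately expressing clones with the usual compact juxtanuclear signal, keep both controls, and report the twofold increase as your tethering activity.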